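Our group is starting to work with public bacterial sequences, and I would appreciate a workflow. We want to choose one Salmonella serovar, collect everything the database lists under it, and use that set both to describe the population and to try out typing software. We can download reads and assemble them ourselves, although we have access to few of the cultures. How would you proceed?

Treat the search results as candidates until you have typed them yourself. Even the database's own program can give different serovars in your hands. If the differences run mostly one way, you acquire a block of another serovar that inflates diversity and makes good software appear wrong. Budget for several percent, though the evidence is too limited to predict your rate.

Begin by generating local SeqSero2 calls for all candidates, bettercallsal calls from reads, and SISTR calls from assemblies. Keep these beside the database entry, with separate columns for SISTR's antigen result, core genome MLST (cgMLST) result and overall verdict.

Measure agreement between every two sources as the number of identical calls over the number of isolates compared. The stored versus local SeqSero2 comparison deserves the closest attention. Classify conflicts by the other serovar named and the antigen responsible, and tally incomplete formulas on their own. Reserve samples showing both multiple bettercallsal serovars and SISTR warnings as probable mixtures, whose pooled antigens can suggest a serovar that is not there.

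You will be tempted to settle the rest with the cgMLST name. However, that is just the name of the nearest reference, and it can endorse the original label despite a real flagellin difference. Seven-gene MLST is no safe substitute.

Instead, gather references for all the competing serovars, favouring those with laboratory confirmation. Analyse them with the contested and uncontested isolates in a fliC or fljB tree for H disputes, or an rfb tree for O disputes. Follow with one clustering of the actual cgMLST profiles and another of pangenome gene presence.

Rename or exclude groups for which local typing, antigen phylogeny and clustering converge against the database. Keep an unresolved category for those supported only by genome similarity, since one serovar can have several origins. Run both projects with and without that category, and test representatives with antisera where you can.

In the write-up, claim concordance only, as bettercallsal's references share the database's labels. Add that true members catalogued under other serovars escaped your search.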